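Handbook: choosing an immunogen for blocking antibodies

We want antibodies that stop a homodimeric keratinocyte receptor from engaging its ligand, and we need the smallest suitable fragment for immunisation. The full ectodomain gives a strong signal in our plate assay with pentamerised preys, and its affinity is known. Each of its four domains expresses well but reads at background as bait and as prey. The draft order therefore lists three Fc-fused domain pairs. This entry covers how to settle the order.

1. Run all four single domains by surface plasmon resonance (SPR) before ordering. A domain cut from a homodimer can fail on plates in both orientations yet retain nearly full affinity, so the best immunogen may already be in the freezer.
2. Capture about 150 response units of biotinylated tag on a streptavidin chip as the reference. Load each biotinylated domain and the full ectodomain to 150 × construct mass / tag mass, so that molar amounts match.
3. Inject freshly gel-filtered monomeric ligand at 0.1 to 10 times the known KD, at 20 µl/min. Aggregates would exaggerate affinity.
4. Fit reference-subtracted plateaus to R = Rmax × C / (KD + C), where C is ligand concentration. Choose a domain with saturable, specific binding near the intact KD, because it holds the main site.
5. Repeat with a fresh preparation, since evidence for such recoveries comes from just one receptor.
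6. Order pairs only if all domains remain negative at higher density and you have checked folding and oligomeric state.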